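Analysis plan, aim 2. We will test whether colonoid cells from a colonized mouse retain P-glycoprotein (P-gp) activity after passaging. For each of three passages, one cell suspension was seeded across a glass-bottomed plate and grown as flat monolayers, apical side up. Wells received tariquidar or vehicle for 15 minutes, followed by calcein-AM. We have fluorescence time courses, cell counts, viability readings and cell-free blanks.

Every comparison is between wells of the same cells, differing only by minutes of inhibitor exposure. Their capacity to hydrolyze calcein-AM should therefore be comparable, and their pumps face the medium.

Brightness becomes ambiguous when groups differ in metabolism. Colonization, for example, can induce carboxylesterases along with P-gp, so cultures from colonized mice may outshine germ-free cultures despite having more pump. Closed organoids also retain exported substrate in their lumen. Neither condition applies to these sister monolayers, so we will use the standard analysis.

1. Subtract the cell-free blank at each time point, and confirm similar viability across treatments.
2. Fit the linear portion of each time course and divide its slope by the cell count.
3. Average replicate wells, then divide the tariquidar value by the vehicle value within each passage.
4. Report the three ratios and their geometric mean.

A ratio consistently above one will be read as evidence of functional P-gp in this line, since blocking export leaves more calcein-AM inside to become fluorescent.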